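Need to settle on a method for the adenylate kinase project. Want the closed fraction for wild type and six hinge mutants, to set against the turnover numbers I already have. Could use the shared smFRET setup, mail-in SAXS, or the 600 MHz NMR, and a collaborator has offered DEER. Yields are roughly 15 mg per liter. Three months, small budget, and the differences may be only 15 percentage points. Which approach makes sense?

I'd use the 600 MHz NMR, with nitrogen-15 HSQC spectra. Adenylate kinase gives good spectra, your yield should suffice even if it halves in minimal medium, and there are no probes to disturb the equilibrium. In fast exchange, peak positions report the population average, so a 15-point difference should be measurable across many residues.

Grow a liter of each variant with 1 g of labeled ammonium chloride. Record at about 0.3 to 0.5 mM protein, matching your turnover buffer and temperature as closely as possible. Measure each without ligand, with saturating nucleotide, and with about 2 mM Ap5A as the closed reference. For the nucleotide, start with 10 to 20 mM ADP plus magnesium, which the enzyme turns into an equilibrium substrate mixture.

Transfer published assignments and choose 10 to 20 peaks, away from the mutations and binding sites, that fall on a line across the three conditions. Their fractional positions estimate closure. This is a relative scale because the free enzyme isn't necessarily fully open, so overlay the mutants' endpoints on wild type to see whether those move too.

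The alternatives suit different circumstances:

- SAXS is my fallback if peaks broaden or don't shift linearly. It needs no labels, but 15 points changes the radius of gyration by only a few tenths of an ångström, so fit whole curves with carefully matched buffers.
- smFRET is better if you need opening and closing rates, but labeling and validating seven variants would strain three months, and fast exchange complicates the histograms.
- DEER is useful for checking that two or three variants adopt the expected conformations, although freezing and spin labels can shift populations.

Spend the first three weeks on wild type and your most kinetically different mutant, including independent repeats, and continue if the repeats agree within about five points. Check saturation with a second nucleotide concentration for each mutant, since weaker binding can otherwise pass for less closure.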